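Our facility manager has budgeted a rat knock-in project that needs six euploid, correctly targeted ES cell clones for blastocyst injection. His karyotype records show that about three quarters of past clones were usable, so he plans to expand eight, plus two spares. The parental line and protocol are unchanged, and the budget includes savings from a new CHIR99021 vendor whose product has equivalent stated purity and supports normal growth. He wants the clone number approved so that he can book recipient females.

The clone number should wait for a fresh measurement, because his records describe cells grown with the previous vendor's inhibitor. A different CHIR99021 product can double aneuploidy or worse in about three passages, with no warning from the purity label or growth rate. The evidence is narrow and does not say how often this happens, so he should check this product directly.

1. Hold the parental stock frozen or in the established inhibitor, and secure enough of that inhibitor for a control.
2. Split one karyotyped vial into two media that differ only in CHIR99021 source. Repeat with a second thaw if possible.
3. Carry both cultures through at least three passages of about 48 hours.
4. Score about 55 G-banded metaphases per culture on coded slides, noting which chromosomes are lost or gained. This gives roughly 80% power for a 25-point fall in euploidy.
5. Calculate p_old − p_new, with a 95% margin of 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], where p is the euploid fraction and n is the number of metaphases.
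6. Accept the product only if euploidy meets the injection threshold and the interval excludes an unacceptable fall. Score more cells if the answer is unclear. If it fails, use the previous vendor and unexposed cells.

He can then divide the six clones required by the freshly measured euploid fraction for the medium he will use. If that fraction were 0.4, he would need fifteen targeted clones before adding spares, and his planned ten would yield only about four. This assumes that clone yield follows bulk euploidy, so he should leave some slack.

Each karyotype should be filed with its supplier and lot, and the chosen clones should be karyotyped again before injection, since aneuploidy reduces germline transmission. The recipients can be booked once the revised schedule is known.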